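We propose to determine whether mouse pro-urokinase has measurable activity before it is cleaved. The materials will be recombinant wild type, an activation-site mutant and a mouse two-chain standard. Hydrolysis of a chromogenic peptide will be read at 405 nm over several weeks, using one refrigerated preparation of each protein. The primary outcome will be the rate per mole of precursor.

Sample handling will follow a precaution drawn from the human protein. Human single-chain urokinase refolded from E. coli gains around tenfold in activity during a month of refrigeration without inhibitor, and its plasmin-resistant K158E mutant shows a slight measured increase. Whether mouse proteins do likewise is not established, but a mutation alone will not be accepted as evidence that the colour comes from uncleaved molecules. Very little active enzyme could produce most of it.

We will try storing both precursors in 10 mM benzamidine. Since carryover slows hydrolysis, each sample will be cleared of inhibitor by size exclusion and assayed directly afterwards.

To see whether this storage is adequate, we will assay each batch when new and after the full holding period, at the same concentration and without inhibitor. Each age will have several independent runs, with blanks subtracted and rates divided by the standard's. A gain larger than the variation among runs will mean that storage inflates the outcome.

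The primary outcome will be stated as the most activity the uncleaved mouse protein could have.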